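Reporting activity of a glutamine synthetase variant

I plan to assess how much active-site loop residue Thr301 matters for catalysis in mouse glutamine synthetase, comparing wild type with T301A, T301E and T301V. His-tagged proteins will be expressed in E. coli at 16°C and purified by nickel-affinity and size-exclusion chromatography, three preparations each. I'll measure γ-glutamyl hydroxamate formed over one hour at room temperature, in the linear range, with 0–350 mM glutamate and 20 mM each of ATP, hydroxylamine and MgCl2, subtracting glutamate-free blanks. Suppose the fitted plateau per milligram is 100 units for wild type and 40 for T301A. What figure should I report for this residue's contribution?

The plateau of a glutamate titration, measured in the linear range and expressed per milligram, is an apparent maximal specific activity. Weaker glutamate binding is already allowed for by the fit, and the two proteins have practically the same mass, so their plateau ratio of 40/100 is also their ratio of apparent turnover numbers.

Could that drop instead reflect unfolded protein or poorer binding of magnesium-ATP? For misfolding to explain it, about 60% of the mutant would have to be inactive while remaining soluble and purifying with the assembled enzyme in all three preparations. That is unlikely for one alanine substitution in a flexible loop, after cold expression and a size-exclusion step that removes aggregates. Substantial decay during the hour would also bend the time course, which is linear.

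As for ATP, the Km of the mammalian enzyme is roughly a few millimolar or less, so 20 mM is close to saturating. Taking 2 mM as a rough value, wild type would be about 90% saturated, and the mutant's Km would have to rise to about 35 mM to account for the result. Thr301 lies in the flap that closes over the glutamate site, away from the nucleotide pocket, so a change that large is improbable. Neither possibility gives good reason to discount the measurement.

Alanine is the right substitution for the headline figure because it trims the side chain without adding charge. T301V addresses the hydroxyl group specifically, and T301E tests the effect of a negative charge.

Report that T301A retains 40% of wild-type maximal activity in the hydroxamate assay, with the uncertainty from your three preparations. That is a 60% reduction, meaning that the Thr301 side chain contributes about 2.5-fold to turnover relative to alanine and is helpful but not essential.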